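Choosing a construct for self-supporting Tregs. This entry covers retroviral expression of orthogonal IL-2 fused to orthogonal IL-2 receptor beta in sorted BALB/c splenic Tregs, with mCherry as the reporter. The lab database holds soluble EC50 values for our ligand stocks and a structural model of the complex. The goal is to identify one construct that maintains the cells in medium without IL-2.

1. Include selective ligands that seem too weak in solution. They may sustain signaling when fused, while potent ones sit near baseline. Evidence for this is limited, so retain both extremes for comparison.

2. Combine each with glycine-serine and CD25-derived linkers spanning the modeled gap, because linker preference varies by ligand.

3. Remove IL-2 and run starved and fed controls. Measure phospho-STAT5 15–18 hours after transduction and on day three to distinguish absent from fading signal. Check mCherry-negative neighbors, which tethered ligands can also activate.

4. Select on the day-five mCherry-positive fraction divided by the day-one fraction, supported by Bcl-2 and dye dilution. This matters most because momentary signaling does not establish survival.

5. Troubleshoot before raising affinity. Declining signal with Socs2 and Cish induction suggests feedback. Persistently low signal without induction, despite transgene RNA, suggests an upstream block, so compare surface and total fusion protein.

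6. Verify responses to native IL-2 and related gamma-chain cytokines. Confine expression to Tregs, for example by Foxp3 knock-in, since autoreactive conventional cells benefit too.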